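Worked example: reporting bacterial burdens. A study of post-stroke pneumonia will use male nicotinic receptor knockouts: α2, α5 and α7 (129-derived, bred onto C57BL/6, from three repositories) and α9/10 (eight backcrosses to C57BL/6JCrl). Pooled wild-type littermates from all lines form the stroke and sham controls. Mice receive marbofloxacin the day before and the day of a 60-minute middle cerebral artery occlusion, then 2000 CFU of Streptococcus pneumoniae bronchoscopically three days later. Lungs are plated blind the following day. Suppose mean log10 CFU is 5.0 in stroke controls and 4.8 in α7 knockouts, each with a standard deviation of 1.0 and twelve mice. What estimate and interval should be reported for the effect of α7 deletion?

Bacteria multiply and are cleared exponentially, so lung counts are analysed on a log scale, where a difference between means corresponds to a ratio of geometric mean burdens. Here the difference, knockout minus control, is 4.8 − 5.0 = −0.2 log10 CFU. Its standard error is 1.0 × √(1/12 + 1/12) = 0.41. With 22 degrees of freedom, t is 2.07, giving a 95% margin of 0.85.

The controls come from several colonies, so it is worth asking whether genetic background could distort this difference. That would require the pool to differ appreciably from the α7 line's own wild types. All the lines have been bred onto C57BL/6, leaving substrain differences and residual 129 segments, and the pool includes α7 littermates. As a rough illustration, if another line supplied a quarter of the controls and differed by as much as half a log, the control mean would move by only about 0.13. That is small beside a margin of 0.85 and would leave the interpretation unchanged, so the pooled comparison stands.

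**Report an effect of −0.2 log10 CFU (95% confidence interval −1.05 to +0.65; p ≈ 0.63).** Equivalently, knockouts carried 0.63 times the control geometric mean burden, with an interval of about 0.09 to 4.4. No effect of α7 deletion was detected, although the data are compatible with anything from an elevenfold reduction to a roughly fourfold increase.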